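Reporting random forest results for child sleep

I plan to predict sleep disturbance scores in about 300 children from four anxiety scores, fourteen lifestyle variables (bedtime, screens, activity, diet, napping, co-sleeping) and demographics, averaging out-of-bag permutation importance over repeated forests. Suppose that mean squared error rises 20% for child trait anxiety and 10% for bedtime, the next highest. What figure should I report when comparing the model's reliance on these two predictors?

Both increases are measured against the same baseline error, in the same children and forests, so you can compare them directly. Shuffling trait anxiety adds 20% of that error and shuffling bedtime adds 10%, which gives a ratio of two. Dividing 1.20 by 1.10 would instead compare the total errors after shuffling, most of which was there already.

One possible concern is that lifestyle is represented by fourteen variables and anxiety by only four, so lifestyle's importance might be spread more thinly. That would matter if you were ranking the two domains, but permutation importance isn't a fixed total divided among the variables in a category. Bedtime loses importance mainly to the extent that other predictors can substitute for it, and the same applies to trait anxiety, whose three companion scores are probably at least as closely related to it. Such overlap could change the ratio in a model with different predictors. However, you are asking how much this model relies on these two, and any substitution is part of that reliance.

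It is also worth making sure that the values are true percentage increases, because R's randomForest by default divides the increase by its standard error while still labelling it %IncMSE. Taking your figures as the actual rises in error, as you describe them, no correction is needed.

I would report that trait anxiety had about twice the permutation importance of bedtime, with both values alongside. For example: "Permuting child trait anxiety increased out-of-bag mean squared error by 20%, twice the 10% increase for bedtime, the next most important predictor." That describes the model's predictive reliance on the two variables, and shouldn't be extended to their causal effects on sleep or to anxiety versus lifestyle as a whole.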